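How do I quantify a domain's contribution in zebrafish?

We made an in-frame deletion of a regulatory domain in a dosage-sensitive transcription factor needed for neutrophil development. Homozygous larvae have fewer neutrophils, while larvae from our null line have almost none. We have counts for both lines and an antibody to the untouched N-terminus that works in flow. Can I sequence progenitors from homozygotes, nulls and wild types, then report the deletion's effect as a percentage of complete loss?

That percentage could come out too low. If the domain helps repress its own gene, your homozygotes may contain two or three times the usual protein. An abundant weak protein can do part of the missing work, even in larvae that plainly lack neutrophils. You need deletion-over-null fish (Δ/−) as well.

1. Cross Δ/+ with +/− now. Expect a quarter each of Δ/−, +/−, Δ/+ and +/+. Incross each carrier line in parallel for Δ/Δ and −/−.

2. Before making libraries, stain stage-matched progenitors from genotyped larvae with your antibody. Use geometric mean fluorescence to calculate R = (mutant − null)/(wild type − null). Check the factor's mRNA too, since a rise in both suggests feedback.

3. Make whichever of Δ/− and Δ/Δ has R nearest one your main comparison with wild type. This choice matters most. If homozygotes reach about twofold or more, expect to use Δ/−. If their excess is slight, one copy may undershoot, so also compare Δ/− with +/− to control for reduced dosage. If protein is unchanged, homozygotes suffice.

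4. Count neutrophils in both mutants. Less protein and a worse defect in Δ/−, with nearly normal +/− siblings, supports compensation in homozygotes. Some readouts may not shift. If Δ/− still overexpresses, even its defect may be an underestimate.

5. Check developmental stage before dividing by the null effect. Sort cells using markers that the factor does not regulate, and compare global expression or chromatin profiles. Nulls that arrest earlier inflate your denominator with stage differences. List genes that change only in nulls separately, because they could reflect either stage or activity that the shortened protein retains.

This reasoning rests on one mouse factor, for which lost self-repression was inferred rather than shown. Step 2 will tell you whether your fish overexpress at all.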